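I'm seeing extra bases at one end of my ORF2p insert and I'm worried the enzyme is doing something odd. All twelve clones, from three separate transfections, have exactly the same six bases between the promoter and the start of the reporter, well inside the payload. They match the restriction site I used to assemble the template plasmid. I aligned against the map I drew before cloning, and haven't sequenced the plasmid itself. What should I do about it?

Those six bases are almost certainly a cloning scar that ORF2p copied faithfully. Enzyme errors would vary between independent clones, and wouldn't recreate your restriction site.

1. Sequence the plasmid prep you used to make the template. Whole-plasmid sequencing will also catch any other differences from your drawing.
2. Update the map and realign your clones against it.
3. Check that the site doesn't add an upstream ATG, as NcoI, NdeI or SphI can, or disrupt the Kozak context. Otherwise, six bases there are normally harmless.

If the reporter expresses well, keep the clones and carry on. I'd only remove the site, by mutagenesis or seamless assembly, if it hurts expression or you need that exact sequence.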